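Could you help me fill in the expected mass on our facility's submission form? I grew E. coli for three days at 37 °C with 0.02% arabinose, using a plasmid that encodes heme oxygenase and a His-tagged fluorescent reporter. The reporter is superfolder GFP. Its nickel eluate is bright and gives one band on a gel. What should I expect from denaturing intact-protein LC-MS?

Predicting a large empty-protein peak with a small partner 583 Da heavier would be a mistake here. That pattern arises with biliverdin-binding proteins such as smURFP, where strong induction probably outruns the pigment supply. Your reporter is GFP, which builds its chromophore from its own residues, whatever the oxygenase produces. Go ahead as usual. Calculate the average mass of the tagged chain, allow for any initiator methionine removal, and subtract about 20 Da for maturation. Expect one main peak there. You have no need to lower the arabinose or add biliverdin.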